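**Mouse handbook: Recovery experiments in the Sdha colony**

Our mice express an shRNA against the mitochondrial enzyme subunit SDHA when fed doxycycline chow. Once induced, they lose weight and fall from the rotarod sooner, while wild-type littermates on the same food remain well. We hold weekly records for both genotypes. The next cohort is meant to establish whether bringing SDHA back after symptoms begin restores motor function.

Do not rely on switching to plain chow. Doxycycline inhibits mitochondrial translation and may selectively harm deficient mice, so drug relief and protein rescue both predict a genotype × withdrawal interaction.

1. **Recode Sdha cDNA and package it in an AAV that reaches affected tissues.** Recoding lets it escape the shRNA.
2. **Pilot doses for near-normal expression.** Include the heart, where overload can kill.
3. **Randomize symptomatic mice, balanced for performance, to restoring or empty vector, with doxycycline unchanged.** This is the decisive comparison because both groups bear the same drug burden.
4. **Add withdrawal, drug-fed non-knockdown, uninduced transgenic and vector-treated healthy groups.** These reveal reversibility, general drug effects, leakiness and vector toxicity.
5. **Follow weight and rotarod for about twelve weeks.** Measure neural, cardiac and muscle SDHA, enzyme activity and neuron counts at baseline, early and at the end. Poor delivery, overexpression or lost neurons can each prevent rescue.

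Improvement on doxycycline supports rescue by SDHA, whereas improvement only after withdrawal suggests a drug contribution. Labs disagree about this sensitivity, so check it by dosing mice made deficient another way.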